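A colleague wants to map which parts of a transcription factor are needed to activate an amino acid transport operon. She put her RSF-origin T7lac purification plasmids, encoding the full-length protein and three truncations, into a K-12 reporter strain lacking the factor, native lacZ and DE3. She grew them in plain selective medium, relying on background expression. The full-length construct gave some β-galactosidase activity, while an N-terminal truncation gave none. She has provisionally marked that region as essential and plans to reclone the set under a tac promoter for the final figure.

Titrate IPTG on the strains already made, and immunoblot them before recloning anything. Expression from a high-copy T7lac plasmid need not be a fixed leak when T7 polymerase is absent. It can rise with inducer and exceed a scarce factor's native abundance.

She should use 0, 3, 5, 10, 15, 100 and 1000 µM, collect cells at OD600 0.6, and normalize bands to total protein, using an antibody that recognizes every truncation. She can then assign each construct a dose that equalizes protein and repeat the assay, with empty vector at each dose.

The domain assignment has to wait for that blot. Removing the start of a gene can abolish detectable expression here, even when the same construct yields protein in a DE3 host. Her inactive truncation may simply be missing, and only constructs of similar abundance belong on the map.

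This behavior has not been established across vectors and strains. Recloning becomes worthwhile if her bands stay undetectable or fail to strengthen with IPTG.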